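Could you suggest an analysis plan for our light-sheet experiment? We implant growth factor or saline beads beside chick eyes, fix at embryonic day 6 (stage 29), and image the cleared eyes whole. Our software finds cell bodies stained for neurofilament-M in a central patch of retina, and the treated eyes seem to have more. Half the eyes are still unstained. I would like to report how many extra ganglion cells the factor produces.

Your software is counting mixed young neurons, because precursors of every retinal neuronal class briefly express neurofilament-M. Filtering by shape or depth won't help, since amacrine and horizontal precursors also move vitreally.

Stain the remaining eyes for Islet1, Prox1 and choline acetyltransferase (ChAT). In matching central volumes, segment Islet1-positive nuclei through the full retinal thickness. Discard those with Prox1, which are horizontal cells, and those in ChAT-positive cell bodies, which are cholinergic amacrine cells that escape the Prox1 filter. Compare the remainder between groups as your ganglion cell estimate.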